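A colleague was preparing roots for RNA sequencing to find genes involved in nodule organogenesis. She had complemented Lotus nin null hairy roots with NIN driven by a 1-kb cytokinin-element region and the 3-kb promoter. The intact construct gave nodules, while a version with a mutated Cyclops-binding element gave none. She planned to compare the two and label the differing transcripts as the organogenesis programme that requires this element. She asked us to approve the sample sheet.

Hold the sequencing, because that label would be misleading. An enhancer cut to 1 kb is only just sufficient, which makes nodule formation depend on a promoter site it can otherwise do without. Remake both constructs with about 5 kb, comprising the 472-bp core, 2.4 kb upstream and 2.2 kb downstream. Expect better rescue from the intact version, and expect the mutated version to form nodules while lacking root hair infection threads. Confirm both phenotypes before harvesting. The comparison will then mainly concern infection, so finding organogenesis genes calls for a different contrast.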